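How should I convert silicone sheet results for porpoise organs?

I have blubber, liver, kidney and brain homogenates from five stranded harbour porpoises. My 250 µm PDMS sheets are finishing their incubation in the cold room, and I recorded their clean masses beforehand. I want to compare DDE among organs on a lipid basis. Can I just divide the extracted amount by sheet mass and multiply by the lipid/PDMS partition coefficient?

PDMS picks up lipid in amounts that differ by organ without tracking how fatty the organ is. DDE in that lipid gets counted too, so your formula would overshoot unevenly. Expect brain sheets to gain roughly 0.3% and sheets from the leaner kidney about double that. Those gains mean overestimates of around 7% and 15%, and liver and blubber may be off by a quarter or so.

So don't extract yet. Wipe the sheets, give them a short rinse in water, dry them and put them back on the microbalance. For each one, f is the mass gained divided by its clean mass, m. Your answer is then:

Lipid-based concentration = K × A / [m(1 + Kf)]

A is DDE after blank subtraction, and K is your partition coefficient. A DDE-specific value is better than the generic 23.

Please don't plug in my round figures. They have little evidence behind them, and an individual porpoise could go the other way. Brain gains are tiny, so use blanks and duplicates to see how well you can resolve them.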